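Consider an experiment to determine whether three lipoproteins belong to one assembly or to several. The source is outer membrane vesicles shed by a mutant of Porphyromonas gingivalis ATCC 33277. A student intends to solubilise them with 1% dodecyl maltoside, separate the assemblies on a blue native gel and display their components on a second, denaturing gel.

Ordinarily a detergent extract is mixed with dye and loaded, but these vesicle extracts then smear. Partners no longer form recognisable columns of spots, and even a major assembly can go unnoticed.

One wash sharpens the separation substantially. Make a roughly tenfold dilution of the cold extract in native sample buffer with 0.5% dodecyl maltoside, and restore the original volume by spinning it cold on a 100 kDa ultrafilter. Measure protein again, examine the filtrate for the lipoproteins, and add dye immediately before loading. Judge membership from the washed extract.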